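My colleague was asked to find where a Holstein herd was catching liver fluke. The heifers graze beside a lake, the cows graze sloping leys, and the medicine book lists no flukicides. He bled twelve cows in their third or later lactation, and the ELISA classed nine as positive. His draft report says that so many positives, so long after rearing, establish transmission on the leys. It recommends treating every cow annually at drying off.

A mostly positive group of old cows can arise from heifer grazing alone. Untreated cattle shed the bulk of their fluke burden within two years, yet the remaining parasites can apparently sustain antibodies much longer, and in many animals. Neither the proportion positive nor the time since rearing justifies his conclusion.

I would return the draft with three requests. He should first trace each cohort's grazing, including dry periods. Next, he should compare numerical ELISA values before turnout in second-season heifers, first-lactation cows and old cows, with faecal tests on the adults. A decline towards low values with age and scant eggs would favour the lakeside as the source. Sustained high values, strong coproantigen and several egg shedders would favour adult reinfection.

Finally, because these patterns are drawn from limited observation, he should follow seronegative cows through a summer on the leys, repeating serology at housing and faecal tests in winter. Conversion without another exposure would support his recommendation. Its absence would support concentrating on the heifers, with bulk milk monitoring and another check after unusually wet weather.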